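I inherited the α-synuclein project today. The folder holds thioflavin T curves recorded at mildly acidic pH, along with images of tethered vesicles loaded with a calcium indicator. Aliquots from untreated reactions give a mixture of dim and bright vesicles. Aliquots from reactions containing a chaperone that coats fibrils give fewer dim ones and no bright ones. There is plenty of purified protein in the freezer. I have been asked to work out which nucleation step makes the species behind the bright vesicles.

The complete loss bothers me. Coating fibrils should leave primary production intact, so the chaperone may be disarming oligomers after they form. The bright species could then be primary, with the partly reduced dim species being the real secondary product. I need evidence that does not depend on this chaperone.

I will start by sampling from early lag to plateau at several monomer concentrations. Inhibited reactions run slower, so I will compare each at its own half-time.

Pooling would hide different origins. I will take normalised histograms A and B from times when each population dominates, then fit H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per event and a and b are event counts. I want patternless residuals and shapes that survive dilution until only 10–20% of vesicles respond.

Next come the three tests that decide origin. The first is timing, since a substantial rise ahead of fibril mass M points to primary formation. For each population's abundance O, I will fit dO/dt = k₁m^p + k₂m^q·M − k₃O across all concentrations, with reaction orders p and q, constraining free monomer m and M from the fibril curves. A secondary-dominated fit will undershoot a primary product's early points.

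The second is adding about 2% seeds and confirming that the lag largely disappears. Secondary products should take over, leaving few bright events if those are primary.

The third is a chemically unrelated secondary-nucleation inhibitor, which should selectively reduce the secondary population.

Finally, I will add the chaperone to preformed material containing both populations and count each. Losing bright events there would show neutralisation, without proving binding or disassembly.

This reasoning rests on recombinant Aβ42 and synthetic vesicles, so I cannot assume α-synuclein's answer, and inactive oligomers will stay invisible. Until the tests agree, my report will say that bright activity was abolished and its origin is unresolved.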